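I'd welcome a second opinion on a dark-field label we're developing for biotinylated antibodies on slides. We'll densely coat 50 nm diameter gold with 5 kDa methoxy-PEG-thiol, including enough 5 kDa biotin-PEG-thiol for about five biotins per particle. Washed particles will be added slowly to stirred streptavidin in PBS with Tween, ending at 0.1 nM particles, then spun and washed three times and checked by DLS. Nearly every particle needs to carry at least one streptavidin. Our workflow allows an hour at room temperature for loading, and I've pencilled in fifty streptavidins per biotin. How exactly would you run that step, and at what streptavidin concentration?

Does every particle get a biotin? With a random average of five, fewer than 1% get none. That is acceptable, but it leaves little room for biotins that fail to react.

How much streptavidin do they meet? Fifty per biotin comes to only 25 nM. Tween should limit losses to the tube. Slow addition into excess protein should keep bridging small. With free biotin, that concentration would finish binding within a minute or so.

But where do these biotins sit? Their tethers are the same length as the dense surrounding PEG. Many ends will spend much of their time inside the brush, which resists protein entry. Binding could be orders of magnitude slower, so absolute concentration matters more than the ratio.

Would an hour still suffice? I don't know the rate constant, so I'll try two. At ten thousand per molar per second, about 60% of biotins react and 5% of particles stay empty. At a thousand, about two thirds stay empty. Those particles would pellet with the loaded ones and look fine by DLS. At 1 µM, even the slower case leaves only about 1% empty.

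Where does the extra protein end up? Any carried over would compete for your antibodies. But an initial spin and three washes, each removing 98% of the liquid, leave less than a picomolar.

I would load at 1 µM final streptavidin, about 55 µg/mL. Underloading at 25 nM is a real risk, though not a certainty. Add 0.2 nM particles over five minutes to an equal volume of stirred 2 µM streptavidin in PBS with 0.05% Tween. Mix for the rest of the hour, then wash as planned. Check loading once by capture on biotin beads, comparing the gold left in suspension against a sample blocked with free biotin.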